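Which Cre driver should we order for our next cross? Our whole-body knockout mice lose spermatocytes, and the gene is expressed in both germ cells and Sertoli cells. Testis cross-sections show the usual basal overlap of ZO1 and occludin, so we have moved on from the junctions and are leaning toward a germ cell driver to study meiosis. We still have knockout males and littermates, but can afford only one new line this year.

Basal overlap appears wherever the blade passes through junctional material containing both proteins. Because the Sertoli network runs along the tubule wall, isolated fragments can produce that picture just as a complete network does. Your reason for setting the junctions aside is therefore untested.

Before ordering, stain whole tubules from knockouts and littermates together for ZO1. Collect confocal stacks looking down through the tubule surface, and project the near junctional layer without the far wall, which could conceal breaks. Follow the cell borders in several regions from each male. The littermates must show connected outlines for the comparison to count. If possible, include males whose barrier has formed but whose germ cell loss is still slight.

Fragmented outlines would make a Sertoli driver a serious candidate, although germ cell loss might itself disturb the pattern. If the outlines are continuous, check sealing by interstitial sulfo-NHS-LC-biotin injection in separate testes. A continuous, sealed network would make the germ cell driver a better bet, without excluding other Sertoli functions.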